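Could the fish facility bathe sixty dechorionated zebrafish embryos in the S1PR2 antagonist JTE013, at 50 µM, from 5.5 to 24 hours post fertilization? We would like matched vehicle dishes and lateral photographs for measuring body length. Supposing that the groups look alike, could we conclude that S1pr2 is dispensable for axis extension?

That conclusion would rest on an inhibitor doing nothing outside the species it was characterised in. A compound may fit the new host's protein poorly, or barely reach it, and an unblocked target then looks just like an unimportant one.

JTE013 earned its label in mammals, so normal fish could lead you to dismiss a receptor that was working throughout. Indeed, at your dose and timing it fails to rescue zebrafish S1pr2 overexpression, for reasons still untested. Related labels mislead too: the S1PR3 antagonist TY52156 acts on fish S1pr1, and VPC23019 appears to block at least four subtypes.

We suggest choosing your antagonist by rescue. We would inject about 20 pg of s1pr2 mRNA at the one-cell stage, inject the other receptors into separate groups, and compare candidates with vehicle over your window. Proceed with a drug only if it rescues s1pr2 alone, and otherwise let us knock out the gene.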